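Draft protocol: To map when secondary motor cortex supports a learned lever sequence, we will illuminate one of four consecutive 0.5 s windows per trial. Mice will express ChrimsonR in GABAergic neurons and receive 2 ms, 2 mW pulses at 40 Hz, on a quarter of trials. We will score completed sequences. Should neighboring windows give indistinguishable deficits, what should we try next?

Comments: A timing map is only as sharp as the effect used to draw it. If a system recovers more slowly than its components, each window bleeds into the next. Here a brief need for cortex would appear to begin too early and last too long.

Fast ChrimsonR trains can leave inhibition well beyond channel and synaptic decay times. The cause is unknown, but 10 Hz can suffice in this cortex, so revisit the rate before narrowing the windows.

1. In awake, expression-matched mice, record 4 s of baseline, a 0.5 s train and several seconds of recovery.
2. Test 5, 10, 20 and 40 Hz, about 20 times each.
3. Remap at the lowest rate giving nearly complete suppression with brief recovery. If none does both, vary power and pulse width.
4. Calibrate other regions separately, starting the superior colliculus at 20 Hz.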